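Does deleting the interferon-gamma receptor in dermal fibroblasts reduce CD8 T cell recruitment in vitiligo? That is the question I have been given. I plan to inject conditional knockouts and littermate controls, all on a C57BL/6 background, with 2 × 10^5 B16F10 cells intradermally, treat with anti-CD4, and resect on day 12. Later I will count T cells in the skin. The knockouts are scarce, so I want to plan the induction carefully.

Poor induction could hide a genotype effect, so I cannot accept any melanoma pellet just because it is viable. In this model, black B16F10 pellets from at least one stock give smaller day 12 tumors than gray to white ones, and pale cells reportedly trigger vitiligo better too. I will harvest before cultures pass 80% confluence and give both genotypes the same pale suspension, at 95% viability or above. If the pellet is black, my knockouts will wait while I thaw another vial and passage it 3–5 times.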